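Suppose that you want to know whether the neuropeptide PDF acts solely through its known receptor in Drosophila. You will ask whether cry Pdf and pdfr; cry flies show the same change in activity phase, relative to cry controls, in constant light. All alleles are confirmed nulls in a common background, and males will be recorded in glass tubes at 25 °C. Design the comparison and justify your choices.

Model answer: Residual gene function often spoils comparisons of ligand and receptor mutants, but confirmed nulls exclude it. A subtler problem is that the test treats resemblance between phenotypes as a property of the genes, although it is measured under an ongoing stimulus. Phenotypes that vary with stimulus strength can coincide at one level and diverge at another, even against an unchanging control.

Light is that stimulus here, since vision persists without CRY. In dim constant light, both double mutants peak several hours after cry controls, which would suggest a single pathway. In bright light, the controls have barely moved, but cry Pdf flies peak well before them and the receptor mutant's delay disappears. That would tempt one to declare a second receptor. The cause of this pattern is unknown, and neither observation alone establishes either conclusion.

Since brightness changes the size and even the direction of the shift, the comparison must span intensities. Record about 30 flies of each genotype at each of roughly 30, 300 and 1,000 lux, measured at the tubes, using identical entrainment and one lamp type. Collect nine days for period and rhythmicity, but estimate phase from a cosine fitted to day two, as double-mutant rhythms last only four or five cycles. Calculate each mutant's circular mean difference from controls, and bootstrap flies to test its dependence on intensity. Repeat everything, because runs can disagree by two or three hours. Report agreement or disagreement between the mutants separately for each intensity, and assign loss of PDF no overall direction unless it holds across all three.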